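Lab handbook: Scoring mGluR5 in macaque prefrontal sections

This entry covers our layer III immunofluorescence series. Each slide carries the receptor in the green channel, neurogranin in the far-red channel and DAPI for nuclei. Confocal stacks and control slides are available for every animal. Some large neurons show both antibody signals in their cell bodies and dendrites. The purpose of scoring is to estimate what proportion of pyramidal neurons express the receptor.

Overlap can misidentify large cells when the pyramidal marker is SMI-32, which also stains some multipolar neurons that are probably interneurons. This series uses neurogranin, a cortical principal-cell marker, so that concern does not apply. Score it in the standard way.

1. Review the antibody specificity, single-label and no-primary controls, because bleed-through and autofluorescence can resemble shared signal.
2. Sample layer III at regular intervals from a random start, so that attractive fields are not favored.
3. Outline neurogranin-positive somata with the green channel switched off, so that receptor brightness cannot guide your choice. Use the nucleus to count each cell once.
4. Apply a preset receptor threshold within each staining batch, to keep decisions comparable.
5. Confirm overlap in individual optical slices, since projections merge structures lying at different depths.
6. Divide double-positive cells by all neurogranin-positive cells scored in each animal, because animals are the independent replicates.

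Report this as the receptor-positive proportion of layer III pyramidal neurons, naming the marker used. No further cell-type stain is needed.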